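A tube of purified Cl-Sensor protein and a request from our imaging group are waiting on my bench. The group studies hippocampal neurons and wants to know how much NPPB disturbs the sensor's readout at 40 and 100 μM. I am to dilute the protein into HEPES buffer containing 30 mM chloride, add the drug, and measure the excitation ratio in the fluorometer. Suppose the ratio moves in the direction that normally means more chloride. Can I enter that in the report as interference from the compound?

NPPB with a YFP-based sensor makes me stop for a moment. In cultured hippocampal neurons, this blocker raises the baseline signal, and the rise disappears in low external chloride. That second point rests on a few cells with no pH readings, but it would be enough to keep me from calling a rise in neurons an artifact.

What would a real rise require, though? The drug might depolarize a cell and drive chloride in, or it might slow extrusion while influx continues. Either way, chloride has to accumulate behind a membrane. My sample is protein dissolved in buffer. It has no compartment to fill, and the sensor sees the same 30 mM chloride before and after the drug. An ordinary interference test answers the question, so these are my steps.

1. I will make one batch of diluted protein and divide it among cuvettes for vehicle, 40 μM NPPB and 100 μM NPPB, each in triplicate.
2. I will prepare the usual protein-free blank for each condition, with the same final solvent concentration throughout.
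3. Once everything is at room temperature, I will read each cuvette at both excitation wavelengths.
4. I will add drug or vehicle, mix, wait for a steady signal and read again with the same settings.
5. I will subtract the matching blank at each wavelength, calculate the ratio, and express its change as a percentage of the starting ratio.
6. I will subtract the mean vehicle change from each drug result, which accounts for solvent and dilution.

Whatever difference remains is the compound's effect on the measurement. I will run the cuvettes as requested and report the mean and spread at each concentration as NPPB interference.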